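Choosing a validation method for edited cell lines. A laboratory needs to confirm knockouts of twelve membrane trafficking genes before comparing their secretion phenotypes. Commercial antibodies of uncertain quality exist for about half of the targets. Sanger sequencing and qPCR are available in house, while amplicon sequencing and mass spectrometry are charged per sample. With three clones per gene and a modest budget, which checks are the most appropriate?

Sanger sequence all 36 clones across the cut site and deconvolve the traces with ICE or TIDE. Keep those with only frameshift alleles, in an exon shared by all isoforms, and no wild-type sequence. Pay for amplicon sequencing only for ambiguous traces, remembering that a single apparent allele can conceal a large deletion.

Add western blots where antibodies exist, trusting those showing a correctly sized parental band that disappears in knockouts. A persistent or shorter band may be cross-reactivity or residual protein, which siRNA can help distinguish. Check the epitope too, since a truncated product may lack it. Skip qPCR as proof, since frameshifted transcripts can persist.

Reserve targeted mass spectrometry for important genes without a working antibody, particularly those showing a weak phenotype or none, where exon skipping or a downstream start could preserve function and mimic redundancy.

Spend what remains on cDNA rescue of the secretion hits. Agreement among three clones, ideally from two guides, plus rescue is the strongest evidence that the phenotype belongs to the gene.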